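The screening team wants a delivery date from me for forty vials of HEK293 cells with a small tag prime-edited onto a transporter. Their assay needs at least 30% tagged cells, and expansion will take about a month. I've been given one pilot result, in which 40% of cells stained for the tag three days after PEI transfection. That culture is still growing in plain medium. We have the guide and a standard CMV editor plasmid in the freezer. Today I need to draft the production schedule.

I can't commit to a date on that 40%. Unselected PEI cultures tend to lose edited cells after day three, probably because the best-transfected cells stall or die. A deficit of d doublings changes a fraction p to p/[p + (1 − p)2^d]. Just one takes me to 25%, and all forty vials would fail. This expectation rests on limited reporter evidence, so the schedule must start with measurement.

First, I'll stain the pilot at three-day intervals until it flattens, and calculate retention as final over initial. I need at least 0.75, with some margin, before scaling up.

Meanwhile, I must find out whether the tag itself slows growth. I'll sort tagged and untagged cells, allow full recovery, and mix the tagged ones equally with untagged cells in one flask and parental cells in another. Readings on days 0, 3, 6, 9 and 12 that stay level while the pilot sinks would point to the transfection. If I use a reporter for optimization, I'll also check for silencing with and without selection for its linked marker.

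Next, I'll reserve two weeks to compare gentler reagents against PEI, picking the winner by tagged cells remaining on a shared late date. They may only reduce the loss.

My fallback is piggyBac carrying the guide and an editor joined by P2A to puromycin resistance, under constant drug. I mustn't simply move our CMV cassette across. Integrated CMV can do worse than transient lipofection, perhaps through silencing, so I'll build with CAG. Editing can accumulate for weeks, but integration results vary, and I'll run a transient arm too. Poor editing after the first week means checking editor expression before ordering guides.

If the team later wants clones, bulk excision comes first, using excision-only transposase, thymidine kinase counterselection and confirmation by qPCR.

I'll give them a firm date once the pilot has settled.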